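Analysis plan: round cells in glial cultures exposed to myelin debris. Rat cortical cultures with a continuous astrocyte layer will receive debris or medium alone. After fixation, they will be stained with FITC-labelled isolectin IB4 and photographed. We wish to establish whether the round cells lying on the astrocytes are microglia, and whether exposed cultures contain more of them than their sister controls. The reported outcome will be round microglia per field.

The outcome is restricted to round microglia, and these are the cells that IB4 labels brightly in fixed rat cortical cultures. They also carry Iba1 and CD11b, so identifying them as microglia is sound.

The lectin causes trouble when it is used for the whole population. Ramified microglia stain weakly and are missed, so a total requires Iba1 or CD11b, as does any attempt to separate multiplication from rounding. This study asks for neither. A round cell belongs in our count whether it arose by division or by withdrawing its processes. The analysis will therefore use IB4 as proposed.

1. Exposed and control sister cultures will be fixed in 4% paraformaldehyde for 25 minutes and stained together, so that staining runs do not differ between groups.
2. At least ten random fields will be photographed per culture, with the same imaging settings throughout.
3. Images will be coded so that the scorer does not know the treatment.
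4. A cell will be counted if it is round, IB4-bright and within the size limits. Intensity and size limits will be held constant for every image.
5. Counts will be averaged across fields to give one value per culture. Once the code is broken, each exposed culture will be compared with its sister control.
6. Results will be presented as round, IB4-bright microglia per field, together with the difference between the groups.

An increase will be described as an increase in round microglia, with no statement about total number or cell division. The count leaves out intermediate forms and will not be offered as a complete measure of activation.

Within that scope, faint staining of ramified cells has no bearing on the answer, whatever its cause. We will identify and count the round cells with IB4 alone.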